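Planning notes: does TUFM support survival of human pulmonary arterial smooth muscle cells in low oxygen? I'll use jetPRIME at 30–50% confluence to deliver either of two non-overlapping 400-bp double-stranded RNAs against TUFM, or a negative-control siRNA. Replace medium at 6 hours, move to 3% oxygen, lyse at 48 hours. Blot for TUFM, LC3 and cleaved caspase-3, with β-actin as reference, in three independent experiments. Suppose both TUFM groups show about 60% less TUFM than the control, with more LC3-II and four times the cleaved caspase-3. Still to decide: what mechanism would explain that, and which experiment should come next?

The tempting explanation is that losing TUFM impairs mitochondrial translation, leading to autophagy and apoptosis in low oxygen. First, though, could the transfection itself be responsible? Reagent stress is shared by all groups, so it should largely cancel. The RNA is a different matter, because the control is an siRNA of about 21 bp and both TUFM reagents are 400 bp long.

In differentiated mammalian cells, duplexes longer than roughly 30 bp are sensed as viral. RNA of this length can activate PKR, OAS/RNase L, TLR3 and RIG-I-like receptors, causing translational shutdown, RNA degradation, interferon production, autophagy and apoptosis. That could readily account for the extra LC3-II and fourfold cleaved caspase-3, while the short control would largely escape it.

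Agreement between the two non-overlapping RNAs does not help, since this response depends on length and needs no particular sequence. Even the 60% fall in TUFM could be partly non-specific, and normalising to long-lived β-actin would not reveal that. The proposed result therefore cannot show whether TUFM supports survival.

Redesign the knockdown around two or three independent 21-nt TUFM siRNAs and a non-targeting siRNA matched for chemistry and dose, with reagent-only and untreated wells. Include an irrelevant 400-bp duplex, such as GFP, alongside one original TUFM duplex. Measure phospho-PKR, phospho-eIF2α and IFIT1 or IFNB1 transcripts at about 6–24 hours, then repeat the 48-hour blots with a viability count, in both normal and 3% oxygen. If the irrelevant duplex reproduces the phenotype, TUFM loss is not needed to explain it. If the short siRNAs cause death without an interferon response, confirm by rescue with siRNA-resistant TUFM before studying mitochondrial function or autophagic flux.

The most likely mechanism is an innate antiviral response to long double-stranded RNA, and the next experiment is the repeat with short siRNAs and a length-matched control.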